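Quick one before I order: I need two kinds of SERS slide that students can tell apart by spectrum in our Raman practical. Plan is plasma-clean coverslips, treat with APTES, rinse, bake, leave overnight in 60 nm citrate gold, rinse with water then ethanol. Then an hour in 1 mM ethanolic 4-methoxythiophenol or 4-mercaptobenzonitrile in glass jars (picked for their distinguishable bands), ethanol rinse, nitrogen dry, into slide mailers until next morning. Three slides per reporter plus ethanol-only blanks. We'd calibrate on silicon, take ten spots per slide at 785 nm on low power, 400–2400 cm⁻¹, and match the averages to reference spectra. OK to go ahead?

For the practical to work, we need enough signal and a difference that students can see. APTES gives the glass amine groups that capture negatively charged citrate gold, and both aromatic thiols should readily displace citrate within an hour at 1 mM. Isolated 60 nm spheres resonate well short of 785 nm, which might suggest weak enhancement. However, overnight deposition followed by solvent rinsing and drying usually leaves some pairs and small clusters that respond at longer wavelengths. Brightness will vary between spots, but we are averaging ten and identifying by band position.

Both reporters have strong ring bands at roughly 1,080 and 1,590 cm⁻¹, so those alone could confuse students. The nitrile adds a stretch at roughly 2,230 cm⁻¹, where the methoxy compound has nothing comparable, and our range includes it. That band falls near 950 nm, where silicon detectors are less sensitive, but it is strong and sits in a quiet region. Nitrile hydrolysis is unlikely with neutral ethanol, dry overnight storage and low laser power.

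Glass can give a broad background around 1,400 cm⁻¹ under 785 nm excitation, but the ethanol-only blanks will show us that, along with any residual citrate, and neither should mimic the nitrile. We might also wonder about thiols moving between slides in the mailers. Rinsing removes most free thiol, and the bound layer is anchored through sulfur to gold, so appreciable exchange or degradation by morning is unlikely. Binding can shift the ring bands slightly from their reference positions, but should not obscure which reporter is which.

None of these risks looks large enough to justify a change. I am fairly confident that we will get two readily distinguishable sets of slides, so place the order and go ahead as planned.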